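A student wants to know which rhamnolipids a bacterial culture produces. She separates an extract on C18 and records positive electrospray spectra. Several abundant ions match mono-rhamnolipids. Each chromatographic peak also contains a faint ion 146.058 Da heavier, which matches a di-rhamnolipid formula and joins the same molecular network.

**Has she shown that both classes are produced?**

She has not. Electrospray can apparently add rhamnose to mono-rhamnolipids, creating ions with convincing formulas and network connections.

**Should she treat the heavier ions as parents?**

She should first overlay each pair's chromatograms. Genuine di-rhamnolipids normally elute earlier, so a faint, exactly coeluting partner is a suspected artifact of the mono-rhamnolipid.

**How can she check the direction?**

Sugar loss also occurs, and evidence for addition is limited. She should compare retention with both kinds of standard and test whether equally concentrated pure mono-rhamnolipid yields the heavier ion.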